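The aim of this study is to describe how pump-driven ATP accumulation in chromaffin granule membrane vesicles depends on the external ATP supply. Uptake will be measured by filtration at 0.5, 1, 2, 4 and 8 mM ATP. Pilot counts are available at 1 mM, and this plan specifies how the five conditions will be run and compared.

Because the chloride optimum rises with ATP, a shared buffer would confound substrate dependence with chloride regulation. We will titrate chloride from 0 to 100 mM at every ATP level, subtract bafilomycin blanks and compare peak rates. We will fit optimal chloride = a + b × [ATP] without extrapolating. Membrane potential largely persists when excess chloride abolishes uptake, which we will verify with oxonol V before interpreting any decline. Sulfate, phosphate and phosphoenolpyruvate inhibit transport, so reactions will use acetate salts and regenerate ATP with creatine phosphate and creatine kinase.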